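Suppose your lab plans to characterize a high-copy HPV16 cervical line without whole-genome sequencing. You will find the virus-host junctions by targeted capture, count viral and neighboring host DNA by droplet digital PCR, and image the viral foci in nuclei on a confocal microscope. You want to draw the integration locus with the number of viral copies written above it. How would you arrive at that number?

You will be tempted to write down the droplet count. But droplets count copies regardless of arrangement. Even with one major breakpoint pair, one prominent focus and matching viral and flanking counts, a line can carry both an alternating virus-host array and a virus-only tandem array. Such coexistence is established in subclones of the cervical line W12, and changing your counting instrument does not exclude it.

So first, look at the arrangements by fiber-FISH. Stretch the DNA on slides. For each 20 µL hybridization, use 200 ng of 8 kb viral probe and 620 ng of 25 kb flanking probe in different colors, or 500 ng of viral probe alone. Counterstain the DNA and score every virus-positive fiber, including those with no flanking signal. Spaced viral signals mark alternating arrays, while long, continuous ones mark virus-only arrays.

Please don't convert that tally into copy shares. Fibers often break within arrays, and about a third can be virus-only while the mapped array holds nearly every copy.

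Your number comes from the second step, a Southern blot of the passage you sequenced. Digest one aliquot with an enzyme that doesn't cut the virus, to reveal episomes. Digest another with an enzyme that cuts it once, chosen so that the predicted junction bands differ from viral genome length. Include a diluted viral standard and hybridize with a full-length viral probe.

Now read the single-cutter lane. A genome-length band means head-to-tail repeats or episomes, so the alternating repeats get credit only for their junction bands. Divide the signal in those bands by the total viral signal, then multiply by your droplet estimate of copies per cell.

That gives an approximate culture average, without telling you where the remainder lies or which cells carry it. If the junction bands hold almost everything, minor virus-only arrays may remain, but assign nearly all copies to the mapped array. Otherwise, write only the calculated share above your drawing.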